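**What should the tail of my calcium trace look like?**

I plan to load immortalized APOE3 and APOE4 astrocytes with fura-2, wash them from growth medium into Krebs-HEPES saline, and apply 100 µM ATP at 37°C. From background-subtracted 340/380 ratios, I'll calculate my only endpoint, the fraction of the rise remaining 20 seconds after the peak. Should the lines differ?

**Best answer**

Unequal dye loading is the usual worry, but your ratios largely cancel it.

More interesting is the bath change just before recording, since cells can react to new surroundings quickly enough to disguise their normal traits. One engineered human line, for instance, blisters when resuspended in fresh medium, probably owing to a stray mutation.

In your astrocytes, 2-5 minutes without serum raises APOE3 peaks to APOE4 levels, so comparing peak heights requires 10% fetal bovine serum throughout. To mislead you, though, the wash would have to erase the trait you're scoring, and the difference in decay is known to survive in saline. Expect roughly 70% of the rise to remain in APOE4 cells, against 35% in APOE3. Go ahead with Krebs-HEPES.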